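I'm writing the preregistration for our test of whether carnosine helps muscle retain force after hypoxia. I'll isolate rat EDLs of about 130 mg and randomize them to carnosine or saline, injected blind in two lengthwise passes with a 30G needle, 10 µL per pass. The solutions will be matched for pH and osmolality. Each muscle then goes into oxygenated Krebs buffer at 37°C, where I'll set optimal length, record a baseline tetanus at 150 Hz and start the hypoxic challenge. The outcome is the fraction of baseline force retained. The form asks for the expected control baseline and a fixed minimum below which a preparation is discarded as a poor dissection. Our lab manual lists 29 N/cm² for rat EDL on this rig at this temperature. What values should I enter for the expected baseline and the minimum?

Your baseline is recorded after a needle has passed along the muscle twice and delivered 20 µL, roughly 15 percent of its volume. The manual's 29 N/cm² presumably describes muscles that were never injected. Needle tracks can cut fibers, fluid pressure can injure their neighbors, and retained fluid inflates the cross section if you calculate it from wet mass. I would therefore expect even well dissected saline controls to fall below that figure, although I can't say by how much.

The rig and temperature match, so those give you no reason to adjust it. Matching pH and osmolality, randomizing and blinding all protect the comparison between arms, but they do nothing about injury common to both. Size could matter too, because a 130 mg muscle at 37°C is likely to have a poorly oxygenated core, and the manual's value may come from smaller ones.

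If you entered 29 and took some customary fraction as the minimum, you would risk committing yourself to discarding good dissections for the ordinary effects of your procedure. The muscles that passed might even be those in which most of the injection leaked out. Guessing a generously low minimum has the opposite problem, since it admits damaged preparations whose weak baselines make the retained fraction unreliable.

There is also the fact that carnosine is already present at baseline. If it changes initial force, a cutoff near the middle of the distribution will remove different muscles from each arm. The minimum needs to sit well below the normal range for injected muscles.

So don't enter either number yet. I'm fairly sure the manual is the wrong reference, and a small pilot will give you the right one. Run about eight muscles of this size through the exact saline procedure, with the same interval before the tetanus, judging dissection quality by inspection before injecting. Enter the mean of the sound preparations as the expected baseline, and that mean minus two and a half standard deviations as the fixed minimum. Register both before the main experiment, keep the pilot muscles out of its analysis, and commit to reporting exclusions by arm.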